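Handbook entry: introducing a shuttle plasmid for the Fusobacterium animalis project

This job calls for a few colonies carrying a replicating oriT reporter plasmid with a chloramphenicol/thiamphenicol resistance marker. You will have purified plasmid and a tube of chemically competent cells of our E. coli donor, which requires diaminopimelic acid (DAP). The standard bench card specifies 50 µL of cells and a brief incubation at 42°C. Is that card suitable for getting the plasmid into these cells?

Yes, follow the card. Heat shock gives no significant gain when F. animalis is the recipient in a mating. Transfer there is rare, about 10^-8 to 10^-7 per untreated recipient, and the default is to use many cells, treat them with 12% ethanol for 15 minutes, and wash them. The cells in this job are chemically competent E. coli taking up purified DNA. There is no mating and no Fusobacterium in the tube, and heat shock is the established way to transform them.

1. Thaw 50 µL of competent cells on ice. They are fragile and lose competence if left warm. One aliquot is ample for an intact plasmid.
2. Add 1–2 µL of plasmid, containing roughly 10–50 ng, and flick gently. A small volume avoids diluting the salts that keep the cells competent.
3. Leave the tube on ice for 30 minutes, which gives the DNA time to associate with the cells.
4. Place it in a 42°C water bath for 30–45 seconds. The sudden temperature change promotes DNA uptake in E. coli prepared this way.
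5. Return it to ice for 2 minutes to end the heat pulse.
6. Add 950 µL of SOC medium containing 300 µM DAP and shake at 37°C for an hour. The cells need DAP to build their walls, and they need this time to express the resistance gene.
7. Spread 100 µL on LB agar with DAP and chloramphenicol at the vector's usual concentration. The antibiotic selects for the plasmid, while DAP keeps the donor strain alive.
8. Incubate overnight at 37°C to obtain separate colonies. Pick two or three, grow them in LB with DAP and chloramphenicol, and freeze them in glycerol as the project's donor stocks.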